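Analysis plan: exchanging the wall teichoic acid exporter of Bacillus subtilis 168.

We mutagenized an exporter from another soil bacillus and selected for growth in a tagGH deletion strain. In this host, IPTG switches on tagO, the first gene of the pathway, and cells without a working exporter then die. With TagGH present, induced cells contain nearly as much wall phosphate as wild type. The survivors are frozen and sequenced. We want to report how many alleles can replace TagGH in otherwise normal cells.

The primary endpoint will be growth with tagO under its own promoter. The wall phosphate comparison cannot predict this, because it was made with efficient TagGH. A barely adequate exporter may survive induced pathway entry and fail at native entry, however similar those readings are.

We will first drop survivors lacking teichoic acid and retransform the remaining alleles. Polymer per cell mass, colony size and cell shape will be compared with wild type and the TagGH-bearing selection host to flag marginal function.

The deciding strain will carry native tagO and an inducible spare tagGH. Every allele will go into the tagGH locus, retaining its promoter and ribosome-binding site, with the spare induced so that construction does not select suppressors. We will plate serial dilutions with and without inducer, alongside TagGH and the unmutated foreign exporter, and record colony size and the uninduced-to-induced count ratio. Passing alleles must still grow and make polymer after the spare is deleted.

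Each background will have its own tally. We will allow for most alleles failing, although the fraction is unknown beforehand.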